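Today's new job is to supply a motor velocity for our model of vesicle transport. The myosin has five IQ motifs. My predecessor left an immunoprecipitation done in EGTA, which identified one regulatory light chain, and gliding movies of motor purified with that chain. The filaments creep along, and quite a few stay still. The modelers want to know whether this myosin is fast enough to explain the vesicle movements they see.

I can't rule this motor out using a speed that may come from a half-empty neck. The immunoprecipitation tells me which chain survived washing. Calmodulin could be absent from it and still be the main occupant of the functioning lever, even in EGTA. Missing it could put my velocity off by severalfold.

I'll set up matched captures in 1 mM EGTA and 1 mM calcium, each with an IQ-deleted control. Calcium may reveal calmodulin, but I'll test add-back either way. That means new movies in EGTA with calmodulin from 0 to 10 µM, a regulatory-chain series, and mixtures of the two. I'll score stationary filaments as well as speed.

Simply topping up the regulatory chain is risky, because it may compete with calmodulin and hold the speed down. If the mixtures run slower than calmodulin alone, I'll provide the regulatory chain during expression only and give the modelers the speed at saturating calmodulin, without calcium.

The evidence for this behavior across myosins is thin. If my motor proves fully occupied and additions change nothing, I won't supplement it.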